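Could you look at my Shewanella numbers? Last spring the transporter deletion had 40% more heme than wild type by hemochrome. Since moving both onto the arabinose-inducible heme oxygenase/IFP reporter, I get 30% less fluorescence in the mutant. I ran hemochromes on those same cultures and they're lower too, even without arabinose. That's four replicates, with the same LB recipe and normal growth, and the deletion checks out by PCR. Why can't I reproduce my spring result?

My best bet is that the reporter is changing the heme you're measuring. Heme oxygenase destroys heme, and arabinose promoters can leak, so your uninduced cultures aren't equivalent to last spring's plasmid-free ones. A little enzyme may disturb mutant and wild type differently enough to reverse their order, even with normal growth. Your new hemochromes confirm lower heme only in reporter-carrying cells, so both results could be right.

Next is a change in culture conditions. Selection adds an antibiotic, and Shewanella's heme is mostly in c-type cytochromes, which vary strongly with aeration, harvest density and iron. IFP also depends on expression and oxygen. Even a new yeast extract lot could matter. Less likely, you picked up a suppressor when introducing the plasmid, which the deletion PCR would miss.

To separate these, streak both spring stocks and run hemochromes on each with no plasmid, empty vector, uninduced reporter and induced reporter, using three fresh clones. Match spring's flask volume, shaking and harvest OD, normalise to protein, and include your current clones. Compare the mutant/wild-type ratio across conditions. If the oxygenase is tagged, blot uninduced cells to check for leakage.

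If only the reporter removes the mutant's excess, blame the reporter and use plasmid-free hemochromes, cross-checked by porphyrin fluorescence with an unheated blank. If empty vector does too, it's plasmid burden or antibiotic. If only your current mutant clone is low, replace it. If even the plasmid-free pair no longer differs, vary aeration and LB lot, and complement the deletion before relying on the spring result.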